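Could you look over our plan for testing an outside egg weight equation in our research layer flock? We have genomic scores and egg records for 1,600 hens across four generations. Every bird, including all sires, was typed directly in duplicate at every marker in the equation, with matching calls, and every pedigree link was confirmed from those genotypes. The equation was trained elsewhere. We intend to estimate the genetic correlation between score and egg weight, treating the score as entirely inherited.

The natural first choice is a two-trait animal model with the score's residual pinned near zero, and I would use it. It becomes misleading when imputed or faulty calls, or misassigned parents, add variation that the pedigree cannot account for. Your duplicate direct calls and confirmed parentage remove those sources.

Set that residual to a small positive constant and leave out the residual covariance. Give egg weight its usual hatch and age effects, an animal effect and a free residual. Then report the genetic correlation, with its standard error, as the accuracy.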